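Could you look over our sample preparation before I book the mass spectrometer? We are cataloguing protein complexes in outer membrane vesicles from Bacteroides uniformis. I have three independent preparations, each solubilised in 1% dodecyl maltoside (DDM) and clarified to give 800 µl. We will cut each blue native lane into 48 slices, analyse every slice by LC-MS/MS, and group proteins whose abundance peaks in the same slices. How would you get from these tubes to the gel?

Wash the extracts before they meet the dye, by diluting them in 0.5% DDM buffer and reconcentrating them on a 100 kDa ultrafilter. Clarified vesicle extracts can spread along a native lane, possibly because they carry so much dissolved lipid. A complex spread over many slices has no distinct peak, and the mass spectrometer cannot restore separation that the gel never achieved. Further clearing or desalting is unlikely to remove that lipid.

Work out the conditions on one preparation first.

1. Hold back 200 µl as an untreated reference, and keep all samples cold.
2. Mix 400 µl with 3.6 ml of native sample buffer containing 0.5% DDM.
3. Transfer this to a 100 kDa regenerated cellulose unit. A lower cutoff would accumulate DDM micelles, which are around 70 kDa.
4. Bring the volume back to 400 µl in brief spins, mixing gently in between. Try 3,000 × g initially, and save the filtrate.
5. Take half through another tenfold dilution and reconcentration, this time with 0.1% DDM.
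6. Assay the protein again. At loading, add Coomassie G-250 to roughly a quarter of the detergent concentration, which means 0.5 µl of 5% stock for 20 µl at 0.5% DDM.
7. Run equal protein amounts from all three treatments, and inspect them with an SDS second dimension.
8. Apply the mildest treatment that gives tight spots to every replicate, then run and slice your lanes.

The pilot matters because support for washing comes from visual gel comparisons in one species, without lipid measurements. Look in the filtrate for small proteins you care about, and treat newly appearing subcomplexes as possible dissociation. If the lanes still smear, fractionate on a glycerol gradient containing detergent before committing instrument time. Masses assigned to slices from soluble standards will be approximate.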